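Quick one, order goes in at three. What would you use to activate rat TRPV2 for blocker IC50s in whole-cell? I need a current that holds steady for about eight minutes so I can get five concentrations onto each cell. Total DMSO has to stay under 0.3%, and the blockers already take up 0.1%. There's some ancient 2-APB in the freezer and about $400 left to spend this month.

Order fresh 2-APB and cannabidiol, and apply them together. Cannabidiol strongly sensitizes rat TRPV2 to 2-APB, so you get large currents without millimolar 2-APB and its solubility problems. Small packs of both should fit within $400. Choose cannabidiol powder rather than a methanol standard, and check that paperwork won't delay shipping.

1. Start with 10 µM cannabidiol and 100 µM 2-APB, adjusting the 2-APB between about 30 and 300 µM for a few nanoamps.
2. Make 50 mM cannabidiol and 300 mM 2-APB stocks in dry DMSO, and freeze single-use aliquots. Even at 300 µM 2-APB, total DMSO is 0.22% including blockers. Match it in every solution.
3. Use calcium-free bath solution and 5 to 10 mM EGTA in the pipette, since TRPV2 desensitization is largely calcium dependent. Hold near 0 mV in symmetrical solutions with brief steps to -60 mV to limit ion accumulation.
4. Run agonists alone for ten minutes on three or four cells first, as I can't promise eight flat minutes in your system. Allow a few minutes to reach the plateau, and aim for under 10 to 15% drift.
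5. Apply blockers in ascending order with both agonists present, then wash back into agonists to check recovery. If the current drifts, use two or three concentrations per cell, bracketed by controls, and pool them.

If you can't get cannabidiol promptly, use about 1 mM fresh 2-APB from a 1 M stock if it dissolves clear, watching for precipitation and rundown. Water-soluble probenecid is the alternative that adds no DMSO, though it needs millimolar concentrations. I wouldn't base IC50s on the old 2-APB, because it degrades.

Keep the agonist mixture identical across blockers, since IC50s can depend on activation level. Cannabidiol sticks to plastic, so use glass reservoirs and put any spare money toward PTFE tubing.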